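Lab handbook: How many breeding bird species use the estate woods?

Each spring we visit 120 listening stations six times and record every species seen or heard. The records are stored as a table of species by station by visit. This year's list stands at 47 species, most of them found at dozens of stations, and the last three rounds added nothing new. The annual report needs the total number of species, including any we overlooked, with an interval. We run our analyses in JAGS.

1. **Work out how complete the survey was, because the most thorough surveys converge worst.** Run a pilot data-augmented multispecies occupancy model: append all-zero species, give each species an inclusion indicator w, and define richness N as their sum. Average [1 − ψ(1 − (1 − p)^6)]^120 over the fitted community distributions of occupancy ψ and detection p. This gives the fraction missed. If it is nearly zero, as our records suggest, the indicators can mix very slowly under the priors below. R-hat for N may exceed 1.5 or be infinite.

2. **Use Beta(0.001, 1) for inclusion probability and normals with SD 2.25 for logit-scale community means.** Uniform inclusion and very wide normals more often produce absurd upper limits.

3. **Start chains with different numbers of indicators switched on.** Chains that all sit at 47 can look precise without having explored anything.

4. **Inspect each trace of N and diagnose the hyperparameters separately.** They often converge while N sticks. Do not count on a longer run to help, and report persistent sticking beside the estimate.

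5. **Check the ceiling.** Add all-zero species until under 1% of draws fall in the top tenth of the range from the smallest sampled N to the ceiling, so that it does not truncate the answer. Alternatively, cap N at the known regional pool.

6. **Read thin years differently.** When more than about 15–20% of species are missed, chains usually mix, but estimates are wide and often inflated. Report only that the list is probably incomplete.

7. **Refit with other priors and covariates, and examine the lower tail of detectability.** Omitted predictors can give precise underestimates. Too heavy a tail inflates N, and too light a tail deflates it. No check excludes nearly undetectable birds.

8. **Use a fixed species list when N is not needed,** since it runs faster.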